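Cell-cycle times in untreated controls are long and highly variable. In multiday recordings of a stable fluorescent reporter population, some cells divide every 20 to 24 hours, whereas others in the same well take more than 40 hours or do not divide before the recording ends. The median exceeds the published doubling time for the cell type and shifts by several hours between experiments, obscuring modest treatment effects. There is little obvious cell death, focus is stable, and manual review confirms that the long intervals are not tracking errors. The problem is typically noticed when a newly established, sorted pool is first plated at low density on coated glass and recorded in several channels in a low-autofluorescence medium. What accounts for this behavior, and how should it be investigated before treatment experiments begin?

The likeliest cause is imaging stress, compounded by sparse plating in unfamiliar conditions. Reporter burden is the main alternative. Compare these on one plate, using start and end counts for unimaged wells:

1. Compare imaged and unimaged wells. If only imaged cells slow, reduce violet and blue exposure, bin pixels and image every 15 to 20 minutes.
2. Compare current and threefold higher density. If density helps, add unlabeled parental cells or conditioned medium.
3. Compare imaging and growth media, and glass and plastic. Match serum and glutamine, or change the coating.
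4. Compare reporter and parental cells. If only reporters lag, allow more recovery or sort dimmer cells. If a lagging pool carries FUCCI-4, try rebuilding it without H1-Maroon1, which can slow growth, at least in U2OS.

If everything grows better in the incubator, check stage temperature, CO2 and evaporation. Begin treatments once control medians agree across three runs, counting nondividers as censored observations.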